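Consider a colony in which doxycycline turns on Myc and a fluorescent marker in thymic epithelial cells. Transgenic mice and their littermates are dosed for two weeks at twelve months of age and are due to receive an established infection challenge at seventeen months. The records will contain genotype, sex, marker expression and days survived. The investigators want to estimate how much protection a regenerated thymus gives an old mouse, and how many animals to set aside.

Measure each mouse's thymus before infecting it, and group the animals by that measurement. The reason follows from how the outcomes arise.

After induction, a fraction p regrows the thymus and the remainder stays involuted. Let mean survival at a fixed day be S without regrowth and S + d with it. Transgenics then average p(S + d) + (1 − p)S = S + pd. A genotype comparison therefore estimates pd. Since sample size scales with the inverse square of the effect, it needs about 1/p² times as many mice, roughly eightfold at p = 0.35.

Recovering d requires knowing who responded. The marker cannot say, because both kinds express it equally. Necropsy is unreliable, because infection shrinks the thymus within days. That leaves imaging beforehand, and the procedure follows.

1. N induced mice yield Np responders on average, so induce at least n/p. Ten responders take about 29 mice, or 38 for 90% assurance, before deaths.
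2. Wait three to six months for regrowth and T-cell export.
3. Scan anesthetized, depilated, supine mice transversely across the upper third of the chest, at about 40 MHz and 6–8 mm depth.
4. Because this volume is only an index, regress thymic cell counts on it in unchallenged young, aged and induced mice. Fix a cutoff, such as 1.5 times mean aged-control cellularity, and check misclassification in additional animals.
5. Shortly before challenge, scan all mice and register enlarged transgenics, unenlarged transgenics, treated aged littermates and young controls.
6. Estimate d by comparing enlarged mice with each other aged group. The derivation assumes those two groups are alike, so verify that.
7. Confirm naive T-cell recovery in the relevant tissue. As regrowth is not randomized, examine baseline health and also report p and the pooled result.

The value 0.35 is tentative and belongs to this model alone. The cause of nonresponse is unknown, so estimate p in a pilot.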